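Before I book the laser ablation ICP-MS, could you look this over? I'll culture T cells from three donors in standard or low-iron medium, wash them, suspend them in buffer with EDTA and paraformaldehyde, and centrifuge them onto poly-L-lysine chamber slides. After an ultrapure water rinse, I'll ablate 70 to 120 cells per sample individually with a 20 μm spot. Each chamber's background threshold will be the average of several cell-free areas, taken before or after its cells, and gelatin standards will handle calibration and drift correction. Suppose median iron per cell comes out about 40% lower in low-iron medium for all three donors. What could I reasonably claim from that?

The main thing I'd weigh is whether blanks taken before or after the cells represent the background during ablation. Gelatin standards correct sensitivity drift, but not necessarily a changing baseline. However, to create your result, the error would have to approach 40% of a typical cell's signal and favour the same condition in all three donors. With each chamber supplying its own blanks over a short run, that is unlikely unless cells barely exceed background or timing consistently tracks condition. Your raw traces will show this. If the threshold excludes dim cells, it would tend to raise the low-iron median and understate the difference.

Fixation, EDTA and the water rinse may remove some loosely bound iron, but most cellular iron is protein-bound and should remain. Both groups get the same handling, and the washes and EDTA reduce carryover from the richer medium, so preparation is an unlikely source of such a large gap. A 20 μm spot should also capture an isolated T cell whole.

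You could reasonably claim that, under these culture conditions, low-iron medium reduced median iron content per T cell by about 40%, consistently across three donors. Report the three paired medians and the fraction of cells below threshold. Keep the wording to iron per cell, since this doesn't establish intracellular concentration, which pools were depleted, or a functional deficiency. I would go ahead and book the instrument.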